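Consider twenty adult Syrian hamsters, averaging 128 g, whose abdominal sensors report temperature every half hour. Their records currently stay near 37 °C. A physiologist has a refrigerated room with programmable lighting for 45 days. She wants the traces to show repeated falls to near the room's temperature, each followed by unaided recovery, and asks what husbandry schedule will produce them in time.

Acclimate the animals for three weeks, then reduce their food in steps. This follows from what each trace requires.

First, a fall requires a trigger. Syrian hamsters can remain warm while food covers their heating costs, and winter conditions alone take about three months to induce torpor. Shortage shortens that wait, provided hoards are removed.

Second, recovery requires heat from brown fat, which probably needs weeks of cold to develop. Acclimation must therefore precede shortage: days 0–20 are spent singly housed at 5 °C, with eight hours of light and normal feeding.

Third, repetition depends on starting weight, ideally 115–135 g.

The amounts are empirical: 10 g on day 21, 5 g on day 22, then 3 g daily, always with water. Thus, onset ≈ 21 days of preparation + 10 days of restriction = day 31, leaving two weeks for cycles.

Those figures have limited support, so pilot them with one food. Because unsuccessful rewarming can kill, obtain specific approval, set rescue limits and verify breathing daily.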